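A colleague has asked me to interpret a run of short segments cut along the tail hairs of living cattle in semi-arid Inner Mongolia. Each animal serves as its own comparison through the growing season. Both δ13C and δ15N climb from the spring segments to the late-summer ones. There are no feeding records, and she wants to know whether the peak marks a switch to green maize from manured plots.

I'll start by subtracting D × (segment C4 fraction − spring C4 fraction) from each segment's δ15N rise, getting the fractions from δ13C. D is how far wild C4 herbs sit above C3 herbs: perhaps 2.3‰ here, or 1–5‰ depending on species. Comparing a cow with herself doesn't remove this, because a summer flush of C4 weeds could produce both peaks. I'll consider manured maize only if the leftover exceeds its uncertainty. Reports of this offset conflict, and it could be zero or negative, so I'll clip both plant types from unmanured pasture there to check.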